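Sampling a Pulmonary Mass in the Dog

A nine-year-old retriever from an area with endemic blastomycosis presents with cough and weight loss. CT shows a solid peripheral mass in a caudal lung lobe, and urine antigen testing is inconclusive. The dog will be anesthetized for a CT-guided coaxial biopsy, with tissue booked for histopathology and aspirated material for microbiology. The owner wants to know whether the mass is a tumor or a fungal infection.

The aspirate should serve both laboratories. A cutting needle may retrieve only necrosis or the inflamed tissue beside a carcinoma, while suction gathers tumor cells that the cores left behind. Those cells go unseen if microbiology receives everything.

Collect two or three cores into 10% formalin. Provided the dog is stable, fit a 10 mL syringe to the introducer and aspirate just before removing it, even if coring yielded nothing. This requires no second needle. Keep the microbiology share sterile and unfixed, and warn that laboratory that Blastomyces is possible. Submit the rest in formalin for embedding as a cell block, and request fungal stains on the cores. Malignancy in either preparation counts as a positive result, although two negatives do not exclude it.

In people, a block finds fewer cancers than cores do, yet using both may leave about half as many undetected. That evidence is limited and may not transfer to dogs. A practice can check by recording how many confirmed tumors appeared only in the block.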